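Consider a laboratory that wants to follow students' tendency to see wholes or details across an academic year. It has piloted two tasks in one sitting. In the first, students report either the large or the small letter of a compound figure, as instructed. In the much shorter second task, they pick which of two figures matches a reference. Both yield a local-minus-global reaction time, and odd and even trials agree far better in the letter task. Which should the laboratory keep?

Each score arises from a lasting bias, a temporary state and trial noise. Both halves of a sitting share the state, so their agreement counts it as signal. Across sittings, approximately,

retest r = stability × √(R₁ × R₂),

where stability is the correlation between error-free scores and each sitting's reliability is R = 2h/(1+h) for split-half correlation h.

Choosing the higher h assumes similar stability, but these tasks differ enough to reverse the ranking. Instructed-level bias retests at only about 0.3-0.4, even with many trials. Undirected matching can reach 0.6-0.7, even when scored by reaction time. Its low h sets no dependable ceiling, corrected or not, because an estimate from so few trials is very uncertain.

The laboratory should provisionally keep matching, interleaving about 32 free-choice trials with 32 that have one correct match. Evidence for the matching reaction-time score is thin, so it should also run two sessions, bootstrap participants for both correlations, and solve for stability. If retest equals or exceeds a low split-half, add trials before discarding the score.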